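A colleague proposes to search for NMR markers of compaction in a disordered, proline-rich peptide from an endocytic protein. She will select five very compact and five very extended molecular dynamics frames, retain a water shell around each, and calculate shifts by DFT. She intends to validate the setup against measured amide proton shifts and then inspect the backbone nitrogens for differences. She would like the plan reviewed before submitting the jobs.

The main weakness is that her validation rewards a setup that hides what she is seeking. With five frames per state, a water shell improves amide proton agreement while removing most of an already weak separation. Frame-specific water arrangements probably add scatter, although an exaggerated gap in continuum solvent is another possibility. I recommend these changes.

1. Run an empirical predictor such as SPARTA+ first. It covers fewer nuclei than DFT but is much faster and separates the states better.

2. For every nucleus, divide the absolute difference between state means by the pooled standard deviation. With equal groups, that denominator is the square root of the average of the two variances. Require more than 3.29, and expect most nuclei to miss it. Restricting the search to nitrogens could overlook the useful ones.

3. If DFT is needed, make COSMO continuum at a dielectric constant of 78.4 the default, accepting underestimated amide proton shifts. Preserve any bound water that holds its position throughout a state, since it is part of the structure.

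4. Results differ from lab to lab, so test that default before the full run. Choose several residues before viewing DFT output, because selecting continuum's winners biases the comparison. Calculate identical frames in continuum with and without waters within 4 Å.

5. Omit waters if they consistently reduce separation, and retain them where useful separation holds or improves. If neither model separates the states, try other residues. This comparison detects a loss without establishing why it occurs.

6. Before trusting a nucleus that loses separation with waters, freeze each peptide frame and average over independent water arrangements until the means stabilize. Set it aside as a probable false positive if the gap ends up well below its continuum value. If separation returns, adopt it as a marker.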